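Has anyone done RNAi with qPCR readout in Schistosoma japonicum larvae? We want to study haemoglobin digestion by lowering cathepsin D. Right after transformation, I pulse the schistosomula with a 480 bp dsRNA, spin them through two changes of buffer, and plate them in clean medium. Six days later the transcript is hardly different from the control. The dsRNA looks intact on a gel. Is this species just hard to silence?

Put dsRNA in the culture medium and keep it there for all six days. Start with 30 µg/ml and roughly 400 unpulsed larvae in 1 ml of Basch Medium 169 plus 5% serum.

Newly transformed S. mansoni get most of their effective dose from the surrounding medium, probably by feeding on it. If it is taken away after a pulse, expect gut transcripts to stay nearly unchanged and tegument transcripts to halve. Continuous exposure, even without a pulse, usually lowers both by more than three quarters. Your spins could therefore explain the result without any species difference.

Findings vary between labs even for S. mansoni, so test this afresh in S. japonicum. Split a batch into soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Give each arm an irrelevant-dsRNA partner, and use qPCR primers outside the dsRNA fragment. The washed arm estimates what the pulse delivers by itself. If soaking alone matches pulse then soak, you can retire the cuvettes.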